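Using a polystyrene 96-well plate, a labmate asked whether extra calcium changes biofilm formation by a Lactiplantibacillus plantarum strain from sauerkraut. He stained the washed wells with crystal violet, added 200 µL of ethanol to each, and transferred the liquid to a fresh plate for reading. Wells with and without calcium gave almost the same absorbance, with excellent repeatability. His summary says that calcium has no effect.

That summary assumes that both biofilms surrendered the same proportion of their stain. Calcium could alter the matrix so that extra dye stays in the growth plate, a loss that repeatability cannot detect. He should return to that plate, drain it, and put 200 µL of 10% acetic acid in every well, including controls and wells that look clear. After one hour, he should transfer and read these extracts at 570 nm against acid blanks. Both fractions need comparing and reporting before he judges calcium's effect.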